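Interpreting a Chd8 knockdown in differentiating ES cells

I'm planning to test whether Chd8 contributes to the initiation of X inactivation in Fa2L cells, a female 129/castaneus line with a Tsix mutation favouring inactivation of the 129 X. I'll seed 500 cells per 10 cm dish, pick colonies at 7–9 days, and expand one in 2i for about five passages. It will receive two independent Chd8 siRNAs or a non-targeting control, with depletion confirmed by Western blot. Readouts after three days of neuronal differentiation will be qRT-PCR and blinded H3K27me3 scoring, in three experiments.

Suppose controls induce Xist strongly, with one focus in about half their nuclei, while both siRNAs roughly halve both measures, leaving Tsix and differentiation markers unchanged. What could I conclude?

The first consideration is whether the subclone still has two X chromosomes, since female ES cells can lose one during cloning and expansion, including in 2i. A largely XO culture would induce little Xist and form few H3K27me3 foci. Here the controls induce Xist strongly and show a single focus in about half their nuclei, which is reasonable at day 3 and demonstrates a substantial population competent for inactivation. Some XO cells may remain, but all treatments come from the same subclone and share that fraction. To explain the result, both siRNAs would have to eliminate about half the XX contribution within a few days, in each experiment. That is implausible.

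A second possibility is that knockdown reduces Xist indirectly by slowing differentiation, or through off-target effects. A delay large enough to halve both readouts would be expected to shift the differentiation markers, which are unchanged. Unchanged Tsix likewise argues against persistence of that repressor, although the Tsix mutation limits what this line can reveal about normal regulation and choice of X. Two independent siRNAs producing the same phenotype, with confirmed protein depletion, make a shared off-target explanation unlikely.

The two readouts also need to be interpreted together. H3K27me3 accumulation depends on Xist, so fewer foci are the expected consequence of less Xist. They support a functional effect, but do not establish a separate role for Chd8 in recruiting Polycomb.

The result would therefore support the conclusion that Chd8 contributes to the initiation of X inactivation in these cells, being needed for full Xist upregulation and normal formation of H3K27me3 domains by day 3, without evident changes in Tsix or differentiation. It would leave open whether Chd8 acts directly at Xist, whether inactivation is delayed or lastingly reduced, and how much X-linked gene silencing is affected.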